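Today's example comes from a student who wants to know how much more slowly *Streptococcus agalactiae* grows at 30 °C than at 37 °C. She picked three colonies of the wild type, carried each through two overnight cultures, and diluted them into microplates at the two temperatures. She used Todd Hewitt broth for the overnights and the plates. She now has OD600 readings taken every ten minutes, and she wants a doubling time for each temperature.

Before we calculate anything, should those two overnights bother us? With this species, they sometimes should. In chemically defined medium, one to three overnight cultures can enrich mutants of *fabT*, the gene for the repressor of fatty acid synthesis. You think you have let the cells settle in, and you have changed the genotype of the population. For an assay in that medium, you would preculture in Todd Hewitt, wash, transfer as late as possible, and sequence *fabT* from the cultures you measured.

But look at what her cells grew in. They were in Todd Hewitt from the first tube to the last well, and this selection has not been seen in that broth. She has no reason to repeat the work or order sequencing.

So she analyzes the curves in the ordinary way. She subtracts the blank, plots the natural logarithm of OD against time, and fits the straight portion. The doubling time is ln(2) divided by the slope. She then compares the two temperatures within each colony's culture and reports the mean difference and its spread.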